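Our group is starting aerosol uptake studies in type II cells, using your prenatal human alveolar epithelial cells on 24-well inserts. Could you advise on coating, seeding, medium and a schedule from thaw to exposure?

I'd seed directly from thaw, keep the cells submerged for two weeks and expose at about day 21. Prenatal type II cells accumulate after confluence and do so better submerged, so lifting early leaves fewer. Check these starting conditions for 0.33 cm², 0.4 µm polyester inserts against your lot's datasheet.

1. On the day before thawing, coat with 2% growth factor-reduced Matrigel.
2. On day 0, thaw quickly at 37 °C and seed 17,000 to 20,000 viable cells per insert, with 200 µL above and 600 µL below. Use medium containing 10 ng/mL FGF-7, 10 µM Y-27632, 3 µM CHIR99021, SB431542, Noggin, FGF-10 and Jagged-1 peptide throughout. In standard medium the cells can turn spindle-shaped within days.
3. Feed on day 1, then every other day, keeping both chambers filled.
4. On day 14 (day 7 if time is short), remove the apical medium and feed 400 µL below. For further maturation, try 50 nM dexamethasone and 0.1 mM each of 8-bromo-cAMP and IBMX.
5. Expose after 7 to 14 days at air, once the surface stays free of leaked medium and resistance is stable. Include clean-air, vehicle and cell-free controls.

Timing may vary by lot, so pilot a few inserts, staining for HTII-280 on days 3, 7, 14 and 21, and lift when positives level off. Expect only about a tenth to be type II, so co-stain with HTII-280 to assign uptake (pro-SP-C overcounts in these immature cells), using confocal stacks to distinguish internalized from surface particles.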